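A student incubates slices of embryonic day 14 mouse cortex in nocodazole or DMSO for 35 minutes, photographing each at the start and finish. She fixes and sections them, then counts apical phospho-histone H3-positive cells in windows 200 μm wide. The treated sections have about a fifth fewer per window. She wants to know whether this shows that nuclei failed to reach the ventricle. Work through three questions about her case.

Her windows have a fixed width, although the tissue inside them can spread.

**1. Why might her counts fall even if migration is normal?**

Losing microtubules thins the wall and widens apical endfeet. Expect a surface roughly 1.2–1.3 times longer, which alone leaves about 20% fewer mitoses in each window. Findings vary between labs, so she should check her photographs for lengthening and thinning.

**2. What should she calculate?**

She should trace the curved apical edge between identical landmarks in each pair of photographs. The expansion factor, s, is the treated finish/start ratio divided by the DMSO ratio. For each treated slice, corrected density = s × 100 × count / traced length in μm. She should report both densities and s, carrying its uncertainty into the comparison.

**3. What could she conclude if s were 1.25?**

Because 0.80 × 1.25 = 1, spreading would explain the whole drop. If endfoot areas indicated equal spreading perpendicular to her sections, she would need s², which would put the treated density above control.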